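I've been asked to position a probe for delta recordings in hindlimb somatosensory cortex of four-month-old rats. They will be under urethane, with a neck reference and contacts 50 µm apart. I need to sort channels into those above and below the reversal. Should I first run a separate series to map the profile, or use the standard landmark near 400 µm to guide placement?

Coarse sampling could hide a sharp reversal, but 50 µm spacing is ample.

I would be trusting a number obtained in other animals, which goes wrong if mine differ in what determines it. Resistant *Staphylococcus pettenkoferi* can slip past a genus-wide antibiotic disc cutoff, probably because its clear zones are naturally large. In cortex, the equivalent is a two-week-old rat, whose immature middle-layer currents leave the reversal at 750–900 µm, far below the standard depth.

At four months, though, mine are adults with those currents developed. Area and anaesthetic also match the landmark's source, so a separate series would spend animals needlessly. I'll zero at the pia, centre the upper contacts on 400 µm, and sort channels by sign as usual, expecting an abrupt reversal in layers II–III and the largest negativity in V.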